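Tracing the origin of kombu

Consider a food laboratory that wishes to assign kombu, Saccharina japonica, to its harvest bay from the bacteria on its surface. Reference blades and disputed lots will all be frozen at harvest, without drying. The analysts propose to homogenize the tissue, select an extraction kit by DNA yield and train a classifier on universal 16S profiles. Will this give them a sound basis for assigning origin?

A classifier needs reproducible profiles with ample bacterial reads. Homogenates of this kelp lose a larger share of reads to chloroplasts than surface washes do, and contain more PCR inhibitors. Swabs also give more chloroplast reads than washes. Either choice leaves less information for distinguishing bays.

Place 1.5–5 g of blade in phosphate-buffered saline containing 1% BFR Peroxyvir, a biofilm remover. Agitate at 180 rpm for two hours at 25 °C. Centrifuge for 15 minutes at 300 × g and discard the debris. Centrifuge the liquid for 10 minutes at 10,000 × g and 4 °C, and keep the pellet.

Yield is a poor guide to the extraction kit. QIAamp Fast DNA Stool gives scarcely detectable DNA from these pellets, yet produces normal read counts and highly reproducible profiles, whereas most kits that yield more sequence badly. Check amplification, dilute where necessary and sequence a reagent blank.

Preparation also alters the proportions of some bacterial groups, so mixing methods could imitate a geographic difference. The laboratory should wash reference and disputed blades alike, and build its classifier on QIAamp extracts.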